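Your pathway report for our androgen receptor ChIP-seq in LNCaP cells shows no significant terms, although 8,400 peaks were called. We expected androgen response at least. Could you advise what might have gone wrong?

The likeliest cause is the gene list or background used in our enrichment step. Assigning all 8,400 peaks to their nearest genes can dilute the signal, as enhancers often skip genes, while a promoter-only filter discards most AR sites, which are largely distal. Using peak-associated genes as the background would also erase enrichment.

The quickest check is to inspect KLK3, TMPRSS2 and FKBP5 and run a motif search. If there are strong peaks with androgen response and forkhead motifs, the ChIP worked. We should then confirm the genome build and gene identifiers, and rerun the strongest 2,000 peaks in rGREAT against the Hallmark sets, which cover androgen response better than GO. If enrichment stays weak, we can try Poly-Enrich, assigning distal peaks by known enhancer-gene links and all remaining peaks to the nearest gene. Link catalogues are incomplete, so dropping unlinked peaks loses real signal.

If those peaks are missing from the three control genes, suspect weak stimulation or IP. Check by ChIP-qPCR after three days in charcoal-stripped serum and four hours of 10 nM DHT.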